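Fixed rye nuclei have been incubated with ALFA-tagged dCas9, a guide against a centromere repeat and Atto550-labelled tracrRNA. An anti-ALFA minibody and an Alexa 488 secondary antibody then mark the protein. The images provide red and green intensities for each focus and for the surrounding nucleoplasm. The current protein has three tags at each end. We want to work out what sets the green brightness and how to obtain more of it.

Let a focus contain N bound complexes. Each carries one red-labelled tracrRNA, so the background-subtracted red intensity is R = aN, where a is a constant. If each complex recruits an average of m secondary antibodies, the background-subtracted green intensity is G = bNm, with b another constant. Therefore:

G/R = (green foci − green background) / (red foci − red background) = (b/a)m.

The ratio thus reports antibody recruitment per complex. Three adjacent tags perform like one, possibly because antibodies crowd each other. From three to twelve tags, however, m is almost proportional to the total count. Moving from three per end to six per end multiplies G by about 12/6 = 2, provided N holds steady. Short linkers do not measurably change m, so they are no substitute.

The proportionality cannot be extended indefinitely. Twelve per end gives weaker labelling and more background, perhaps by reducing N.

We should therefore build the protein with six per end. As the evidence is limited, compare both proteins at equal concentration over 25 to 50 nuclei each. Inspect G and background as well, because N cancels from the ratio.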